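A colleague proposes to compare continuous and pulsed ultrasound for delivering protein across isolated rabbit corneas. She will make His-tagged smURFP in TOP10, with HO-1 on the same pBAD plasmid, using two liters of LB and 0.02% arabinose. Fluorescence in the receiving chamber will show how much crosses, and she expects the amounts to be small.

Her tracer may be too dim to detect. Even with HO-1, strong induction can leave just a fifth or so of chains carrying biliverdin, while 0.002% arabinose can raise that to about 90%. That gain still needs confirming, so she should first compare A642/A280 and yield in small preparations at both levels.

For near saturation, she should shake 40 µM weakly induced protein with 400 µM biliverdin in PBS plus 10% fetal bovine serum (24 hours, 37 °C), then repeat the nickel purification. I recommend scaling up at 0.002% if loading improves and enough protein remains.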